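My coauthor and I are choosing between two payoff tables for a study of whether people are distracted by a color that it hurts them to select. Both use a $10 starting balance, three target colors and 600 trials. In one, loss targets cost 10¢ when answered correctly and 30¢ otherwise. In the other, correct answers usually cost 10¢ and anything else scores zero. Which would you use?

Look at how each table secures cooperation. The first makes an unwelcome task worth doing by making neglect more expensive. Any rule that does this also gives the learner a reason to get good at the task, and probably reinforces the very behavior it was supposed to penalize.

With that table, selecting the loss color is worth 20¢ a time. You would be likely to see capture, and would report it for a color that never hurt anyone to select, compared with passing it over.

Use the second. You might expect participants to stop answering, and nothing in the arithmetic prevents it. As it happens, when told only that they can win or lose money, they are nearly as accurate on loss targets as on neutral ones. Keep the outcomes probabilistic, with 80% losses and 20% wins of 10¢ for correct loss responses, and the converse for gain. Misses and timeouts must be free for all three colors.

Loss successes will still lag behind gain successes, so have the software always serve the color with the lowest correct total, choosing randomly among ties. The totals will stay within one of each other. Then look for strategic nonresponding by asking people why their balance changed, and testing whether mentioning color interacts with distractor condition.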